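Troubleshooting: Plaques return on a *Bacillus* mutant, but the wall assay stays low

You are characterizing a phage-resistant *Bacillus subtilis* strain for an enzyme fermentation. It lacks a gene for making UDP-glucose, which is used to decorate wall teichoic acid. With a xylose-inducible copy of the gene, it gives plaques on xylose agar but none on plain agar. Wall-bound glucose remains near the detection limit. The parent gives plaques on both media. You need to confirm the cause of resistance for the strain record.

Recording "complemented" now could credit the gene with something xylose did. A sugar inducer can itself restore infection of a sugar-metabolism mutant, even where no bypass is known. The low wall reading settles nothing, since a trace of receptor may support plaques. The parent is sensitive anyway, so it cannot expose the problem, with or without a vector.

**Check.** Prepare lawns of the parent, the mutant with empty vector and the mutant with the construct, on both plain and xylose agar. Spot tenfold dilutions of each phage separately, as even phages sharing a receptor may differ. Divide each titer by the parent's titer on the matching agar to obtain efficiency of plating.

**Diagnosis.** Start with the empty-vector mutant on xylose.

- If it remains resistant and the construct restores plaques, the gene is confirmed.
- If it is partly sensitive, only the construct's improvement over that level counts for the gene.
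- If it matches the construct, this test cannot decide. Use the native promoter or an inducer that is not a sugar.

Should the construct also give plaques without xylose, leaky expression is the likely reason. That supports complementation as long as the empty vector gives none.

**Follow-up.** Try the vector-free mutant on galactose and other sugars, including those in the fermentation feed. If you add glucose to repress the promoter, add it to the controls too, because it may alter infection. A sugar that restores plaques shows that the deletion protects only on some media.

**Interim record.** Enter "Susceptibility returned in the construct-carrying mutant on xylose; an effect of xylose alone has not been excluded."

Rescue by an inducer rests on limited qualitative evidence from another species and may not occur in *Bacillus*. Inability to catabolize the inducer might lower the risk, but that is untested, so let the plates decide.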